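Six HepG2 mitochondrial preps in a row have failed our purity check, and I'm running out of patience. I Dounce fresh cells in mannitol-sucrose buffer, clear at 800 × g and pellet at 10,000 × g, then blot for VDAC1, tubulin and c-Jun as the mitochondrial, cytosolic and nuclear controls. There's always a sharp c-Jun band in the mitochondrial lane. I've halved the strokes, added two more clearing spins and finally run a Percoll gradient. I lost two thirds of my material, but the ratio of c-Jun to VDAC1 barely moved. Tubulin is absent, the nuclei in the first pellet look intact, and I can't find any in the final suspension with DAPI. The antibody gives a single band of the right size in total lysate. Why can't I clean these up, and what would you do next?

Your mitochondria are probably already clean, and c-Jun is the wrong control. In HepG2 cells, c-Jun and its relative Jun-D reside in mitochondria as well as the nucleus, so further purification costs material without removing the band. That fits a signal that tracks VDAC1 through extra spins and Percoll, with no nuclei visible by DAPI. Less likely, your antibody may recognize a mitochondrial protein of similar size, which a single band in lysate doesn't exclude. Nuclear fragments are a distant third.

1. Reprobe your existing samples for histone H3 and lamin B1, which cover chromatin and nuclear envelope. If H3 ran off the original gel, use a fresh 15% one.

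2. Run nuclear fraction alongside at 1%, 3% and 10% of the mitochondrial protein load, so that a blank lane has a detection limit. Both markers at or below a visible 1% standard would satisfy me for most purposes, whatever c-Jun shows.

3. If they pass, return to your original protocol with H3 as the nuclear control and recover your yield. Keep Percoll only if ER or lysosomal carryover matters. Your six preps may well be usable.

4. If H3 is substantial, try a brief DNase I treatment of intact mitochondria with magnesium, then wash. Persistent lamin would call for a looser pestle.

I'd only pursue the band if c-Jun itself interests you. In that case, see whether it disappears after JUN knockdown, then use proteinase K with and without Triton to test whether it's inside.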